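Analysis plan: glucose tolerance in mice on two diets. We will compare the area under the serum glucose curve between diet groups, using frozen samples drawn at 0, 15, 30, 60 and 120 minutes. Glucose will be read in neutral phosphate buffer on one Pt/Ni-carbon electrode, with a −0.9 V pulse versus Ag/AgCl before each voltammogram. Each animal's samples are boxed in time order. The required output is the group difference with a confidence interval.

The natural first attempt is to calibrate once and read through the boxes, trusting the pulse or a positive hold to refresh the surface. Sensitivity would then fall along the run, and low late readings would imitate faster clearance.

We will instead clean at a mildly negative potential after every scan. Platinum mainly supplies hydroxide here, while NiOOH oxidizes glucose. The resulting gluconate probably clings to oxidized nickel, which would explain why even 0 to +0.2 V worsens reuse. The −0.9 V pulse does not prevent the loss, so the gentle hold must precede the next pulse.

1. Every measurement will be unstirred. We will apply −0.9 V for 20 s, immediately scan from 0 to +0.8 V and back at 50 mV/s, **hold −0.2 V for 60 s in the same solution**, and then replace the solution.
2. Five cycles in fresh buffer will condition each electrode.
3. Because the hold settings have limited support, we will repeat the top standard on separate electrodes with no hold and with holds around −0.2 V, adopting the setting with least drift.
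4. We will calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V| and establish its linear range and detection limit.
5. Serum will be diluted fivefold in buffer, or further if above range, and read in random order.
6. Blanks, spiked serum and check standards will be interspersed. We will inspect both raw currents, since R can conceal lost sites, and repeat any block with drift, a raised blank or poor recovery.
7. After correcting for dilution, we will calculate each animal's area by the trapezoidal rule and report the difference in group means with a Welch 95% confidence interval.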